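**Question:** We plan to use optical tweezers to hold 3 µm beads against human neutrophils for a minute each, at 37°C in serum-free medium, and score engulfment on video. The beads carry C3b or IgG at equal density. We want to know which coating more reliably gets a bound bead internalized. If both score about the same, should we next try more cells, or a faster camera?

**Best answer:** Look at that minute of holding, during which your instrument supplies part of the stimulus. When a test helps a process along, even a feeble signal may be enough to finish it, and a stronger one has nothing left to add.

Worm geneticists meet something similar when they use detergent to test whether the nuclear lining has loosened. Partial mutants wash out normally despite a real defect, possibly because a little loosening is all the detergent needs.

Your trap could likewise flatter the weaker coating, and neither more cells nor more frames would reveal it. For tweezers this is only a suspicion. With micropipettes, however, neutrophils readily engulf both kinds of bead, although in suspension many bound C3b beads stay outside.

So try free mixing next. Label the beads with an Atto647 oligonucleotide before coating, and shake about ten per cell at 37°C for 10–25 minutes, with coatings below the uptake plateau. Chill and split each sample, give one half 1 µM complementary quencher strand for ten minutes, and fix both. By flow cytometry, rank the coatings by the fraction of mean cell fluorescence that survives, correcting for incomplete quenching of free beads. Keep donor and bead size the same as in the trap, so that neither can explain a disagreement.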